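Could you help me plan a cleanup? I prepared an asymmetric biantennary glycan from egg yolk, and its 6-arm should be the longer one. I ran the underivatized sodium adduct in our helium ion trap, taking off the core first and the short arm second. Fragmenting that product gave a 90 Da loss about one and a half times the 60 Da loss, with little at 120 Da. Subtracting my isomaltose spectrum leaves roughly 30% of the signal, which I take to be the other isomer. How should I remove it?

Postpone the cleanup, since the subtraction may have created your impurity. Isomaltose represents the usual 1→6 pattern, about 5:3.5:1 for losses of 60, 90 and 120 Da. Cutting away the 3-arm last makes even a pure isomer give about 4:6:1.

Run the intact glycan again with your two cleavages swapped, and divide the 90 Da loss by the 60 Da loss. Expect a longer 6-arm to drop to about 0.7. Suspect a mixture if it stays above roughly 0.9, and reserve a 1→3 assignment for fivefold dominance over both other losses. These tolerances cannot exclude a minor isomer.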